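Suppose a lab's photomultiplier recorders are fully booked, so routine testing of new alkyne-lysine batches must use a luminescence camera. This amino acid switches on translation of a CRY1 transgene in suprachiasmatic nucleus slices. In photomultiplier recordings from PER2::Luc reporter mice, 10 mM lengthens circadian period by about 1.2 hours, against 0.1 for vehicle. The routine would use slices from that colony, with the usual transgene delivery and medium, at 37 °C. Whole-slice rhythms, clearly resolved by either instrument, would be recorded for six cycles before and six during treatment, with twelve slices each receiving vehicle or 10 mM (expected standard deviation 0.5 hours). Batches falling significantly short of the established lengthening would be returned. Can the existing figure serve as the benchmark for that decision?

The benchmark comes from photomultipliers and the tests will come from a camera, so I need to know whether changing instrument could make a good batch look weak.

The two differ in gain, background and noise, which would matter for brightness or amplitude. Here the quantity is period, and rescaling a trace leaves its peak spacing unchanged. Poor signal could blur the timing, but both instruments resolve the rhythms clearly. Both also measure the whole slice, so I am not comparing selected cells with a tissue average.

Could the camera change the biology? Luciferase needs no excitation light, so imaging adds no illumination to damage the tissue or the amino acid. The temperature is 37 °C, and circadian period is temperature compensated against small discrepancies. Any steady offset from the new chamber should cancel in each slice's before-and-during difference, while drift from ageing or handling will appear in the vehicle group.

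The size of the response should depend on the clock's genotype, transgene expression and amino acid uptake. The colony, delivery, medium and 10 mM dose all carry over, including the medium's competing amino acids. I see no route by which the detector would alter how much CRY1 is made, so I expect the same net lengthening of about 1.1 hours over vehicle.

That leaves precision. Six cycles at an extra 1.1 hours accumulate over six hours of phase displacement, which is easy to see. Taking 0.5 hours as the standard deviation of the period change, twelve slices per group give a standard error near 0.2 hours for treated minus vehicle. An inactive batch would fall more than five standard errors short, and one giving half the effect would usually be caught. A shortfall of ten or twenty percent would usually pass, but the same scatter would impose that limit on photomultipliers too. The established figure is approximate, though an error of a tenth of an hour is small beside the failures this test can detect.

The existing figure can serve as the benchmark. I would go ahead on the camera as planned, judging each batch against about 1.1 hours of lengthening over vehicle.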